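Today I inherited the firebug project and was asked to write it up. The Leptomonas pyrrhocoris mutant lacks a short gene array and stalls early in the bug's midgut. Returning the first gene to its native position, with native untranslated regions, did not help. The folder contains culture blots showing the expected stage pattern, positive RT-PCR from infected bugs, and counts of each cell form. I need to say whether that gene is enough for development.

Every protein measurement here comes from culture. The add-back could make RNA in bugs yet lack protein there, so I cannot claim insufficiency. I'll immunostain midgut cells beside wild type and an intact-array add-back, set background with gut-derived mutant cells, and compare morphologically matched stages, before the stall if expression starts that early. My claim needs protein matching the rescuing array line. Absence from a normally positive stage implicates the construct. If that stage never forms, absence could be cause or consequence. Either absence leaves sufficiency unresolved.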